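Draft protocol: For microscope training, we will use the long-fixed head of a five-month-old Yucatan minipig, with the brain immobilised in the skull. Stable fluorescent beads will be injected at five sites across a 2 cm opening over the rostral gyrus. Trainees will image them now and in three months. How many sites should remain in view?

Comments: Revisiting an opening months later can mislead if it has come to frame different tissue, because hidden sites get counted as lost. In living Yucatans of this age, skull remodeling covers lateral cortex within 1–3.5 months, so one injects medially and looks under the lateral rim for missing sites.

That requires living bone. A fixed skull cannot grow, and this brain cannot move within it, so expect all five sites to stay visible. Proceed as drafted.

1. Spread the injections across the opening, within reach of the objective.
2. Store the head moist and in the dark.
3. Image all five sites through the original opening with the same settings.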